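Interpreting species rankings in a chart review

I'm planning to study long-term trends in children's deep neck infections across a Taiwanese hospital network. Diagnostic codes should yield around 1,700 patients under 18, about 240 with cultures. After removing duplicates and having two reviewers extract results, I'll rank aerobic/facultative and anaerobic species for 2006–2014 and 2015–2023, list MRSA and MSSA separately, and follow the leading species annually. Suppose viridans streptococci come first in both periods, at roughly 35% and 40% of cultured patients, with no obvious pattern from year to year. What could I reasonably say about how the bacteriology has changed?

I'm comparing two sets of cultured patients, so I ask what else differs between them. Only about 14% of the children have cultures, probably mostly those with drained abscesses. That selection limits whom I can describe, but it distorts the time comparison only if sampling changed. Laboratory identification may also have changed, since MALDI-TOF can assign species names to isolates once reported simply as viridans streptococci. I would group these consistently, including the anginosus group, and be careful about apparent gains in rarer species or anaerobes. For either change to conceal a large viridans trend, though, it would have to offset it closely, and nothing here suggests that.

Could the pandemic have mimicked a shift? It affected at most four of the nine later years, and there is neither a change of leader nor an evident annual step to explain. Repeating the comparison without 2020–2023 is sufficient.

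Then I size up the difference. Assuming roughly 120 cultured patients per period, five percentage points is about six children, with a rough 95% interval from a 7-point fall to a 17-point rise. At about 13 cultured patients a year, annual percentages will be very noisy.

I would say that viridans streptococci remained the most frequently recovered group among cultured children, at about 35% and 40%, with no clear evidence of a change over time. I wouldn't call that an increase, and modest shifts remain possible. MRSA, MSSA and the anaerobes need their own comparisons before I could call the whole bacteriology stable.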